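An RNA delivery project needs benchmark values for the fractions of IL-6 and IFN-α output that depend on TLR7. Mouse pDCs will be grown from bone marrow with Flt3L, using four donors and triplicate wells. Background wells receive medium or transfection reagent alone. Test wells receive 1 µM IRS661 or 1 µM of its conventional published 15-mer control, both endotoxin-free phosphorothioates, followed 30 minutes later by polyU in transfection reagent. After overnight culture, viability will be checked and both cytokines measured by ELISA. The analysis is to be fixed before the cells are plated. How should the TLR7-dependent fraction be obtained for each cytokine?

The obvious calculation subtracts background and takes one minus the ratio of cytokine with IRS661 to cytokine with the control oligonucleotide. This equals the TLR7-dependent fraction only if IRS661 blocks that pathway completely and selectively, and the control leaves it untouched.

Endotoxin-free material makes contamination from the oligonucleotides unlikely, the viability measurement addresses toxicity, and reagent-only wells reveal stimulation by the carrier. Four donors with triplicates provide a reasonable view of variation. Yet every well receiving polyU also contains a phosphorothioate, so suppression shared by both oligonucleotides would be invisible.

That is a substantial risk at 1 µM. Phosphorothioate DNA can inhibit responses to RNA without a recognised inhibitory motif, and as a polyanion it can also interfere with cationic delivery complexes. Conventional use as a control does not establish that the 15-mer is inert against transfected polyU. If, for illustration, an uninhibited response of 100 fell to 20 with control and 10 with IRS661, the calculation would return 50% despite 90% inhibition. IFN-α and IL-6 have different signalling requirements, so unequal suppression could also create a false difference in their apparent dependence.

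Adding polyU without either oligonucleotide would repair the denominator. However, if the control proved suppressive, the loss with IRS661 could still reflect either TLR7 blockade or reduced delivery to all RNA sensors. For benchmark values in a delivery project, that distinction matters enough to justify a genetic comparison.

Grow Flt3L pDCs from four TLR7-deficient mice alongside the four matched wild-type donors, plate equal pDC numbers, and stimulate both with transfected polyU without either oligonucleotide. For each cytokine, average the triplicates and subtract each donor's reagent-only background. Calculate the TLR7-dependent fraction as one minus the mean knockout response divided by the mean wild-type response, with a confidence interval based on donors. Any IRS661 wells retained should be reported separately as a measure of inhibitor sensitivity.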